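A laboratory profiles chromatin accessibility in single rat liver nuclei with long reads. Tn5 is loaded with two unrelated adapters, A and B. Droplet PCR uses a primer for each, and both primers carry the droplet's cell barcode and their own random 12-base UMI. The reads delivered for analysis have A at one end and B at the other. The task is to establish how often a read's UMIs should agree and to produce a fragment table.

The natural first move is to treat the two UMIs as independent random draws, and here that is correct. For length L, the chance of an exact match is 4^(−L), or about one in 17 million for 12 evenly distributed bases.

That calculation fails when a library made with one Tn5 adapter is barcoded by droplet PCR. Each strand then has complementary adapters, which probably pair and allow it to copy its own tag, so most dual-barcode reads have matching UMIs. These liver fragments have A at one end and B at the other. The 3′ adapter cannot prime on its counterpart in that way, and each tag comes from a separate primer. Ordinary processing therefore applies.

1. Locate both adapters, extract their tags, and reverse-complement one tag so that the two read in the same direction.
2. Compare the cell barcodes. They come from one droplet and can correct each other. Set aside irreconcilable pairs as possible chimeras.
3. Record the A and B UMIs in separate fields. Do not form a consensus between them, because neither says anything about errors in the other.
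4. Calculate the edit distance between each read's UMIs, then repeat after shuffling the B UMIs within each cell. Both distributions should form a broad peak near 7–8, with almost nothing at zero. The shuffle also accounts for uneven base composition.
5. Align the inserts and collapse reads sharing a cell barcode and insertion coordinates. Fresh primers can introduce new UMIs during cycling, so examine UMI counts among duplicates before using them to count molecules.
6. Write one row per unique fragment, giving its coordinates, cell and read support.

Nearly every read should have two different UMIs, and no read should be rejected for that reason. A marked excess of matches would call for checking whether the parser had extracted the same end twice or mislabeled the adapters.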